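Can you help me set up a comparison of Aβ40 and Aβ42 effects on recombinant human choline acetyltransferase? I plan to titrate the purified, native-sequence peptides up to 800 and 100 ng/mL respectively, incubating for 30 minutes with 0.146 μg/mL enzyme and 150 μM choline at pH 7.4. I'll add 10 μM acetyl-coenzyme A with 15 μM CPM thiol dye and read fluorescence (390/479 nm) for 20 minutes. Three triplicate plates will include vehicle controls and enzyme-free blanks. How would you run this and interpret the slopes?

CPM becomes fluorescent on reacting with released coenzyme A, so the early slope measures enzyme activity. Native Aβ40 and Aβ42 lack cysteine and should not consume dye. The buffer must be free of DTT and mercaptoethanol.

One risk is adsorption, since the enzyme is only about 2 nM and added peptide could preserve it by coating the plastic. This could matter in bare buffer, but low-binding plates and about 0.05% Triton X-100 should make it minor. A scrambled peptide checks for any remaining carrier effect.

CPM can also react with the enzyme's cysteines. Adding it only at the start of the read, equally to all wells, and fitting early points limits that influence. Marked early curvature would call for a stopped assay with dye added afterwards.

The plan is workable. Prepare fresh dilutions of both peptides identically in buffered saline at pH 7.4 with detergent, keeping solvent constant. After the 30-minute incubation, add acetyl-CoA and CPM together and read about every 30 seconds. Include top-dose peptide in some enzyme-free blanks, and run a coenzyme A standard curve with and without peptide. Fit the linear region below roughly 10% substrate use, subtract the blank slope, and normalise to each plate's vehicle. Dose-dependent increases indicate activation, decreases indicate inhibition, and flat curves indicate no detectable effect in that range. Compare the peptides in molar units over their shared range, since the top doses are about 185 nM for Aβ40 and 22 nM for Aβ42.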